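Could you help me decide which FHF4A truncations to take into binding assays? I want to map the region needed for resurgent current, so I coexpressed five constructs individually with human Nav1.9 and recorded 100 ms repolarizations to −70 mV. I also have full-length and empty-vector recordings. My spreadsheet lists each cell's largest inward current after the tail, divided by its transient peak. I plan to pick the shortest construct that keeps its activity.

Remeasure before choosing, because an inactive truncation could score well. Even without FHF, Nav1.9 develops a sustained current over tens of milliseconds, probably window current, which your maximum can capture. FHF-mediated resurgence peaks around 2 ms.

Use the empty-vector traces to fix an interval after most of the tail and before the slow rise. Divide the largest leak-subtracted inward current there by the transient peak near −30 mV, and rank constructs on that. Report the late current separately. Subtracting it could make an active construct look dead.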